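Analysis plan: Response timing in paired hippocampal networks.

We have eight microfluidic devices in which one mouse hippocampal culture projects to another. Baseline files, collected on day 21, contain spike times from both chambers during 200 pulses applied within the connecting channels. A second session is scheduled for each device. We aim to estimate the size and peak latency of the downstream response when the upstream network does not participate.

The test condition will be upstream CPP and CNQX, both at 50 µM, which suppress synaptic recruitment without stopping conduction. We reject tetrodotoxin because it can eliminate most evoked downstream responses despite counterflow, probably by reaching the channel axons.

Downstream medium will stand 2 mm higher, and the 20 minutes following handling will be excluded. Counts and peak latency will be calculated over 10–300 ms and compared with baseline and sham. We will verify that upstream bursts vanish and downstream evoked responses persist. Normal spontaneous firing will not count as proof of a working pathway.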